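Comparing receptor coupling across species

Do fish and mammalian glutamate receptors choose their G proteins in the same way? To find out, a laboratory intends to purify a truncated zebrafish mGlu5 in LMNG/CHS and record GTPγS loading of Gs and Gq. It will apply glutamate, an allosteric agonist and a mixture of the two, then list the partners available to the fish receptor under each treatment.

A list drawn straight from these traces could present an effect of the assay environment as a feature of fish biology. The human receptor shows how. In LMNG/CHS, human mGlu5-Δ856 couples to Gs and Gq with the allosteric agonist VU0424465. Supplying glutamate too leaves only the Gq response, which suggests that the mixture forbids Gs coupling. In lipid bicelles, however, that mixture activates Gs. Repeating the detergent assay, however carefully, cannot expose the error.

This behavior is established for the human construct with those ligands, and it may or may not extend to zebrafish. Any gap in the fish profile should therefore be examined in lipid, with the human conditions as the first choice.

1. Split one purification, retaining part in LMNG/CHS and transferring part into 12% bicelles composed of DMPC:CHAPSO at 2.8:1. This comparison matters more than any additional detergent control.

2. For both portions, set up Gs and Gq reactions without ligand, with each agonist separately and with the mixture. Start at 10 µM of each ligand, and include a bicelle sample from which receptor is omitted.

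3. Begin with 20 nM receptor, 100 nM G protein heterotrimer and 100 nM BODIPY-FL GTPγS, monitoring fluorescence over 10 minutes at 15 °C.

4. Confirm that the fish receptor gives at least one agonist-dependent response in bicelles. An inactive sample says nothing about selectivity.

5. Look for the missing response above its ligand-free baseline. Its return disproves complete exclusion, although the mixture could still favor one partner. Assess that by comparing the mixture's Gs:Gq ratio with that of the allosteric agonist alone in bicelles.

If the response stays missing, report it as undetected in the two environments tested. If it returns, list that G protein as a partner of the purified receptor in bicelles, and compare species using measurements made in the same environment.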